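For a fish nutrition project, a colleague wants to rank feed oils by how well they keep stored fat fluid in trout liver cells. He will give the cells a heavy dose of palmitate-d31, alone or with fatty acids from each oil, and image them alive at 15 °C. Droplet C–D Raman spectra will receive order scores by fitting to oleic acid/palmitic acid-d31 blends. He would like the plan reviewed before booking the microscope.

The palmitate-only group stands out, because a heavy saturated load can give droplets a narrow C–D band at low wavenumber. In fixed HeLa cells, the proposed blends cannot reproduce that band at any ratio, although their changing spectra make them look serviceable. Should trout droplets respond similarly, the control against which every oil is judged would be fitted to the wrong shape.

A better starting point is unlabeled dioleoylphosphatidylcholine (DOPC) with dipalmitoylphosphatidylcholine-d62 (DPPC-d62). Ratios of 0–8 encompass nearly all the HeLa spectra, with palmitate-loaded droplets much like DPPC-d62 by itself. Cold, living fish cells are different enough that I would want to see the match before relying on it. I recommend this sequence.

1. Dry spots of both the phospholipid and the acid mixtures at unsaturated-to-labeled ratios of 0, 1, 2, 4 and 8.
2. Measure several positions on each at 15 °C, and confirm that they agree.
3. Record live droplets at that temperature from the palmitate-only group and the most unsaturated treatment.
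4. Normalize over 2000–2300 cm⁻¹ and overlay the spectra. Require a close match for both groups, tolerating a peak slightly below pure DPPC-d62 in the most ordered droplets.
5. If the phospholipids match, prepare the whole range at intervals of 0.5, measure about ten positions per spot, normalize, and interpolate between ratios.
6. Fit each cell spectrum with a reference, a background and a linear baseline. Use the best ratio as an order score, without inferring droplet composition from it.
7. Record droplets past either end as out of range, and give their share for each oil.

He should book one session for the overlay now and schedule the oil ranking once the phospholipid series has passed.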